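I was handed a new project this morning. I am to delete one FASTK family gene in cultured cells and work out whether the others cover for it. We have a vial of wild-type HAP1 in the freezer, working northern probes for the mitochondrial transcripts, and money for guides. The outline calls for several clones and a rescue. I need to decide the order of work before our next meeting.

Asking whether relatives cover for a gene assumes that they are there, and I don't know that about our vial. HAP1 can have no detectable FASTKD2 message or protein. Other labs' stocks appear to express it, so only testing ours will tell me.

If my target is silent, I will delete it, see nothing and wrongly call it dispensable. If a relative is silent, my single knockout will lack two members, and I could underestimate compensation. Extra clones and rescue won't warn me, because they all inherit the same gap.

So the guides can wait. I will first run RT-PCR and immunoblots for all six members, using whole lysate and enriched mitochondria for the blots, with a mitochondrial loading control. An empty lane only counts if an expressing line gives a band beside it, so I need positive controls, including 143B for FASTKD2.

Should the target be missing, I will switch lines or compare added gene with empty vector. Should a paralog be missing, I will say so and discuss compensation only among those present. I can't guess how much that gap matters. I would have to put the paralog back into parent and knockout, or redo the edit in cells that have both. If restoration shrinks the knockout effect, that favors compensation.

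Once I have clones, I will reblot the family, plus MRPP1 and ELAC2. Removing one protein can pull others down or push them up, making some effects indirect. My rescue should reset those levels too.

Then I will compare singles and doubles one transcript at a time, scoring precursor and mature bands, since relatives may work together or in opposition. Finally, I will assay translation, because low mRNA need not mean low synthesis. If everyone is present and the relatives hold steady, I can read the knockout normally.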